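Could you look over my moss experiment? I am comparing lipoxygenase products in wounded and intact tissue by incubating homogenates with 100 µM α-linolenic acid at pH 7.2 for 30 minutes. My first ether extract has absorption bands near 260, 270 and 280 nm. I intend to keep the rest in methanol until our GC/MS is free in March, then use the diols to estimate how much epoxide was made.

Change the storage solvent first. The 15,16-epoxytriene can apparently persist through a workup like yours, far outliving leukotriene A4. Methanol would gradually turn it into a 1:1 pair of 9-methoxy-16-hydroxy artifacts, which your diol count would miss.

Store the dried extracts in dry acetonitrile at −80°C under argon, with a comparison aliquot in methanol. A pair accumulating only in methanol signals surviving epoxide, so add it to that aliquot's hydrolysis diols for your estimate. Neither survival in your moss nor this storage precaution is established, so record a fresh HPLC profile for comparison.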